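Dear student,

A cell biologist naturally assumes that an active stress pathway will show on the standard blots. In cells mildly stressed for a long time, however, the blots can look normal, possibly because feedback damps them. A strong drug control still works, proving only that big signals are visible. Previously stimulated material can thus look quiet while a check appears to vouch for it.

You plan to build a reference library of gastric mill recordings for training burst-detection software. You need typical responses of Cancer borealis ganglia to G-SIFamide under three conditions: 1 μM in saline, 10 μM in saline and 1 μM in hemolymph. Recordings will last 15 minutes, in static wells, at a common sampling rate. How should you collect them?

Collecting all three from each ganglion would mean recording from tissue with a past, and earlier stimulation tends to muffle later responses. Your quiet blot would be a missing gastric mill rhythm, and your comforting control the pyloric rhythm, which still accelerates. Either of the two stronger treatments suppresses subsequent gastric mill activation for hours, through an unknown mechanism. Your library would label desensitized activity as typical.

Unlike the cell biologist, you cannot solve this with better detection. Begin with 1 μM in saline, which rarely evokes the rhythm but causes no detectable desensitization. Wash for 60–90 minutes, then give either 10 μM in saline or 1 μM in hemolymph, once, using separate ganglia for the two. Label rhythms by inferior cardiac neuron bursts of at least one second with pyloric interruptions, and keep any later applications out of the library.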